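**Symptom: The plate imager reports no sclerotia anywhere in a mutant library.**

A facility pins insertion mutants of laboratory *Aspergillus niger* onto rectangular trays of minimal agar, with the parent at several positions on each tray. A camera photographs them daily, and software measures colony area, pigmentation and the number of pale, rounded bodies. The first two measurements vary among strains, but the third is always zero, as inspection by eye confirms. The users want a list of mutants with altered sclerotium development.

Reporting "no mutants affected" would misclassify any strain that has lost the ability, and dropping the trait as unmeasurable would waste a usable screen. The parent makes essentially no sclerotia on these trays, so the camera has no loss to detect.

**Action:** Run separate 9 cm plates of malt extract agar with 1% (v/v) Triton X-100. Adding Triton to the minimal trays will not work, because induction fails on minimal and complete media. Spread about 25–100 conidia per plate, favouring 25, and incubate at 30°C with consistent lighting. Include matching plates without detergent.

Image on days 6 and 14, checking the software against stereomicroscope counts at colony margins. Express results as sclerotia per well-separated colony. Put the parent on every medium batch, and confirm candidates in about three independent runs.

Accept a zero only when the parent responded and the mutant grew adequately on Triton. Report hits as defects in Triton-induced formation. Pinned arrays are not validated for this assay, so compare them with spread plates before relying on them.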